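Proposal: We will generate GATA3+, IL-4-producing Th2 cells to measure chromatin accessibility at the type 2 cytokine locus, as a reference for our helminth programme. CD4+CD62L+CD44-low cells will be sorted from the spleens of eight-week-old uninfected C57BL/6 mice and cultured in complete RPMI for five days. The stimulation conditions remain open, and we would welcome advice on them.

Review: Before recommending a standard differentiation recipe, I checked whether it would repeat a step the cells had completed in the animal, since a starting signal given again can obstruct later development. That matters elsewhere in helminth work. Th2 cells primed by Heligmosomoides polygyrus become ST2+ and tissue-resident-like in IL-2 plus IL-33 alone, and anti-CD3/CD28, for unknown reasons, cuts both their share and their number.

That problem requires previously primed cells, however, and these are sorted naive cells from uninfected mice. Receptor stimulation in the dish will be their first, and they need it to differentiate. Use ordinary Th2 polarization, with plate-bound anti-CD3, anti-CD28, IL-2, IL-4 and anti-IFN-γ, and harvest on day five as proposed.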